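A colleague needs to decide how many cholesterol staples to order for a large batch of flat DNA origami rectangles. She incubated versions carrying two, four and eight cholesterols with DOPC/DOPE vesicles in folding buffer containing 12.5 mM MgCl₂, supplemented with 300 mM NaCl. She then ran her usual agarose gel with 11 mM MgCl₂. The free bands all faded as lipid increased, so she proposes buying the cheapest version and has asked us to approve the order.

The order should wait, because these gels cannot show that two cholesterols suffice. Magnesium bridges DNA to zwitterionic headgroups and can shift origami that has no anchor. Her extra NaCl is no safeguard, since sodium disperses in the wells while the running buffer supplies magnesium.

She should repeat the titration with magnesium absent from the origami, vesicles, gel and tank. Five washes on a 100 kDa filter will move each design into 50 mM HEPES, 500 mM NaCl, pH 7.6. The sodium can preserve folding, which she should confirm by microscopy. She can then incubate for about an hour with 0–500 µM lipid prepared in that buffer, and run 1.5% agarose in plain 0.5× TAE at 65 V for 90 minutes in ice water.

The bound fraction is 1 − I/I₀, comparing the free band with lipid (I) and without it (I₀). Results vary between labs, so she must verify that cholesterol-free rectangles stay unshifted at 500 µM lipid. She can then order the cheapest design whose defined band shifts progressively and far enough for her purpose.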